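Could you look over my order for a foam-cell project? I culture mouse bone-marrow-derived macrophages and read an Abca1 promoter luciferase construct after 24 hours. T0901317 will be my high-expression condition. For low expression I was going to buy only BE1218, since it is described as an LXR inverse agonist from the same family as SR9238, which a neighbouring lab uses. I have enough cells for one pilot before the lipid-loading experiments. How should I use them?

Closely related LXR ligands can favour different coregulator complexes and drive one promoter in opposite directions, whatever their published labels. BE1218 partially activates an ABCA1 reporter in astrocytoma cells, where SR9238 and GSK2033 suppress it. Your low condition could therefore raise Abca1. That evidence is thin, disagrees with earlier reports and may not transfer to macrophages, so spend the pilot establishing direction.

1. Obtain all three compounds. Titrate them beside vehicle and T0901317 in your lipid-loading medium, starting at or below 1 µM.
2. Score each concentration as 100 × (compound − vehicle)/(T0901317 maximum − vehicle).
3. Choose a compound that scores below zero, beyond replicate error, at the dose you will use. A positive plateau well short of 100 identifies a partial agonist, which belongs in an intermediate group.
4. Verify endogenous Abca1 mRNA and viability, since dying cells also give less light.
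5. If TR-FRET is available, measure SRC1 coactivator recruitment to LXRβ. Recruitment supports an inducer assignment, but your macrophages decide the direction and size of the effect.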